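A densified aqueous glass can look as though it undergoes water's polyamorphic transition, the abrupt switch between high- and low-density amorphous forms, while apparently just relaxing. Hyperquenched (ultrarapidly cooled) 5.8 mol % LiCl compresses in a broadened step. Warmed after pressure release, it gives a broad exotherm near 140 K, and its X-ray halo shifts almost as far as water's. Yet its dense and expanded states share one large glass transition near 140 K, like a concentrated solution. End states and an exotherm therefore cannot establish polyamorphism.

The likely reason is that the glass becomes mobile and continuously sheds its densification at almost the temperature where water transforms. A hidden sharp transition in water-rich domains remains possible.

A workable way to tell the processes apart is to look for the dense state's own, lower glass transition, which pressure annealing exposes. One route is to warm the compressed glass to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench to 77 K. In ambient-pressure calorimetry at 30 K/min, pure water and hyperquenched LiCl up to 4.3 mol % then show a glass transition near 120 K, before the exotherm. Stop just past the exotherm to avoid crystallization, anneal for 30 minutes at 128 K, cool and rescan. These hyperquenched glasses, now expanded, show a different, feeble transition at about 128–136 K.

LiCl solutions that are instead frozen, pressure-amorphized and annealed keep the lower transition and the polyamorphic exotherm to about 10 mol %. Yet above about 0.5 mol %, their rescan transition stays near 140 K and grows large with salt content. A large 140 K rescan transition alone therefore does not show relaxation.

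Results differ between labs, so check your own system by comparing first heating scans of your dense glass and identically pressure-annealed pure water. If water shows the separate, lower transition and yours shows only one large heat-capacity step, relaxation is favored.

Cross-check with diffraction during warming. Water's halo jumps, with two halos briefly coexisting, whereas the hyperquenched 5.8 mol % halo drifts smoothly. Overlapping broad halos can mimic drift, so require agreement with calorimetry.

The mimicry isn't established beyond this composition and preparation. For other solutes or routes, look for the concentration where the pressure-annealed dense glass loses its lower transition. Where it is lost and diffraction agrees, report probable relaxation and avoid calling the product low-density amorphous ice. Where the dense and expanded states have distinct glass transitions, the usual polyamorphic reading holds. By default, with only end states and an exotherm, report the structural change and treat its mechanism as provisional.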